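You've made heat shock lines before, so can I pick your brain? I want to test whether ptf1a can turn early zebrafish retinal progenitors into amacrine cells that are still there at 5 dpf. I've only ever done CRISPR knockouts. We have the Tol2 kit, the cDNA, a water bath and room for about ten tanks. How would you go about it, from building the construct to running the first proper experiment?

I'd make a stable hsp70l line and test the F2s, allowing six to eight months.

1. Assemble hsp70l driving ptf1a, without its stop codon, followed by 2A and mCherry, in the Tol2 backbone with the green heart marker. Sequence it.
2. Inject about 25 pg each of plasmid and transposase mRNA into the cell at the one-cell stage. Raise 50 to 60 with green hearts in three tanks.
3. Outcross and keep two or three independent lines with strong induction and little leak, two tanks each.
4. Pilot single shocks at 38 to 39 °C for 30 to 60 minutes at 24, 28 or 32 hpf, around the onset of retinal neurogenesis. Use prewarmed medium and check mCherry four hours later.
5. Run the best condition with shocked nontransgenic siblings and unshocked transgenics, using about ten larvae per group from each of three clutches. Start with one shock, since ptf1a normally acts briefly, and repeatedly inducing such a factor can erase the response or kill cells. That is uncertain for ptf1a, so before shocking repeatedly, compare one, two and four shocks 12 hours apart, with matched starting ages and equally shocked siblings.
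6. Section at 5 dpf and count blind, staining for HuC/D, GABA and parvalbumin. HuC/D also labels ganglion cells, so include a ganglion marker. Count horizontal cells and photoreceptors too, since a fate switch should deplete other types.

The mCherry will fade, so pulse EdU at the shock to mark dividing progenitors. If global induction makes embryos sick, transplant permanently labelled transgenic cells into wild-type hosts, which also tests cell autonomy.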